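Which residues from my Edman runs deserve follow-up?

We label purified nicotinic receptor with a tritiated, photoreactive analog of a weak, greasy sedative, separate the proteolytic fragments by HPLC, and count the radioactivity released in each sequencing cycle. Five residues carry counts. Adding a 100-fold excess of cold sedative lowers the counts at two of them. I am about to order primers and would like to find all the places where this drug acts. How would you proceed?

Keep all five on the list for now. A drop in counts argues for a site, but steady counts cannot rule one out. This follows from binding, so it applies to radiosequencing just as it does to mass spectrometry.

For simple competition, the fraction of label left is (1 + P/Kp)/(1 + P/Kp + L/KL). P and L are the free probe and drug concentrations, and Kp and KL are their dissociation constants. Suppose P is 5 μM, Kp is 0.5 μM, L is 500 μM and KL is 250 μM. A true drug site would keep about 85% of its counts. A cavity that holds both molecules could also stay labeled.

1. Record every confident assignment, and mark stretches you never sequenced as untested.
2. Convert background-corrected counts to picomoles of probe, and divide by the picomoles of residue sequenced in that cycle.
3. Repeat across the probe's active range, perhaps 3, 10, 30 and 100 μM. Favor curves that rise early and flatten. Their heights depend on local chemistry, so compare shapes.
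4. Replicate the cold-drug comparison with little probe, going as low as counting allows for the three stubborn residues.
5. Start with protected residues that label at low concentration. Next come reproducible, unprotected ones that also label there, which earn primers when a structure, simulation or functional result supports a pocket. Leave linear or high-dose labeling until last. Demote any site whose domain can be deleted without losing the drug effect.
6. Dock probe and sedative in the state the drug stabilizes. The pocket may be 5–11 Å from the radioactive residue.
7. Mutate the pocket wall, and record both normal gating and drug sensitivity. Leftover sensitivity should send you back to the unprotected candidates.

Report those candidates as unresolved, since some will be probe-specific or nonspecific. Support for missed sites rests on one protein, with the cause and frequency unsettled, so your mutants are the test.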